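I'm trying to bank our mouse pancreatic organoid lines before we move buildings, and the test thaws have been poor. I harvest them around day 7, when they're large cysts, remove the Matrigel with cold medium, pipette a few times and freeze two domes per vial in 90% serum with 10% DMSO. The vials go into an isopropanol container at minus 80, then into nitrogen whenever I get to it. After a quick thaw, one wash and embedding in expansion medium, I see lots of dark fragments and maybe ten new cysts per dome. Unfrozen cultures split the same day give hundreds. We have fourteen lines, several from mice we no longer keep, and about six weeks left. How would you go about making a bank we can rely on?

I'd freeze younger organoids as small fragments, with more in each vial. Large day 7 cysts survive freezing poorly and are your likeliest problem. Long stays at minus 80 and thawing without ROCK inhibitor probably add to the losses.

1. Expand all fourteen lines now, irreplaceable ones first, and test for mycoplasma. Keep your existing vials.
2. Harvest two or three days after splitting, while the organoids are small and growing. Remove the Matrigel cold and pipette into fragments of roughly 50 to 100 µm, avoiding single cells. Rinse tips and tubes with 1% BSA to limit sticking.
3. Pool four to six domes per vial in 0.5 to 1 mL of cold freezing medium. Your serum with 10% DMSO should work, although CryoStor CS10 is worth comparing.
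4. Start cooling promptly in the isopropanol container, checking its fill level and replacing the alcohol every five uses. Transfer to nitrogen the next day.
5. Thaw at 37°C until a sliver of ice remains, dilute gradually into 10 mL of medium and spin at 200 to 300 g for five minutes. Embed densely in two or three domes, with 10 µM Y-27632 in the medium for the first three days.

This week, try both freezing media on two replaceable lines. Also thaw an old vial with and without Y-27632 to see how much you can rescue. If recovery stays poor, try fresh DMSO and compare thaws before and after nitrogen transfer to locate the loss. Freeze some of each irreplaceable line without waiting for the results.

In weeks two to four, bank eight to ten vials per line across two dates. Test a vial from every batch, accepting it if it can be split within about a week and regrows normally. That leaves two weeks for repeats.

Keep each line growing until its bank passes, and carry any doubtful ones over as live cultures. Store half the vials in another lab's tank during the move.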